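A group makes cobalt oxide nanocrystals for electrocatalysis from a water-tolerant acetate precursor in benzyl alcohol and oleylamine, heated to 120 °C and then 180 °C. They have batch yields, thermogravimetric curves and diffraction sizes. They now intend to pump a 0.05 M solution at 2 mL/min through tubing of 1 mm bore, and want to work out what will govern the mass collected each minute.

Metal enters at concentration c times precursor flow q, here 0.1 mmol/min. If M is the oxide mass per mole of metal, Y the fraction recovered and w the non-oxide fraction of the powder, the collection rate is cqMY/(1 − w).

This holds only while the tube stays open. With a single liquid feed, retained solids can narrow the bore until q falls to zero. Something must keep them moving.

Water added at 1.5 mL/min supplies n = 0.083 mol each minute. By V = nRT/P, complete evaporation at 180 °C and atmospheric pressure would give about 3 litres of steam per minute. Even partial boiling thus dwarfs the liquid flow and can plausibly propel the organic droplets. Raising P shrinks or eliminates that vapour.

Accordingly, introduce the water at an unheated junction, use 3 m per temperature and 3 m for cooling, and discharge freely into a secured, vented receiver behind a hood shield. The same expansion invalidates residence times calculated from pump rates, so use a tracer.

The mechanism is inferred, and the practice rests on ceria alone. For cobalt, determine Y from timed fractions and recheck phase and size against the batch.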